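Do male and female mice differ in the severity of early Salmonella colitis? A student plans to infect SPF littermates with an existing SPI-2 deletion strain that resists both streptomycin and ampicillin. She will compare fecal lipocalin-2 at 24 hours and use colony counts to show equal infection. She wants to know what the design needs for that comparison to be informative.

Each reading equals baseline plus an infection-induced rise. If that rise approaches zero, she merely compares baselines. Streptomycin can leave flora that allow exactly this, despite abundant Salmonella with working SPI-1, so equal counts cannot validate the comparison.

Ampicillin secures the rise more consistently, lifting readings perhaps a hundredfold. Both sexes should thus receive 20 mg of its sodium salt in 50 µL sterile water by gavage, 24 hours ahead of 5 × 10^7 CFU orally. Generality across colonies is unproven, so she should pilot for cecal pathology and readings clearly exceeding 200 ng/g.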